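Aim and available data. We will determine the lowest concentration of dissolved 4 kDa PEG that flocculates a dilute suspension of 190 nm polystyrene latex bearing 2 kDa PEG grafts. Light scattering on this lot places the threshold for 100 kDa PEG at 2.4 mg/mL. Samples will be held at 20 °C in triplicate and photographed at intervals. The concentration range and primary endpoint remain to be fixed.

Thresholds arise when attraction caused by excluded free chains overcomes the grafted layer's repulsion. Short chains need far more mass than hard-sphere scaling predicts, so a series near the long-chain threshold would probably be entirely negative. We will instead multiply 2.4 mg/mL by 40–50, anticipating onset around 95–120 mg/mL. Using 300 mg/mL stock, we will test 0, 40, 60, 80, 100, 125 and 150 mg/mL, scoring rapid sedimentation. Because evidence for the multiplier is sparse, we will extend upward if needed and refine around the first positive concentration.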